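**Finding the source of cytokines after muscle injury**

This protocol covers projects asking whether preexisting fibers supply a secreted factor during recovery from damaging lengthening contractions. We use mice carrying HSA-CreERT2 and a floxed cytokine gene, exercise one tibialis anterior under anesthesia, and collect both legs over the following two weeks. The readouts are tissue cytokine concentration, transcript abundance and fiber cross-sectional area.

1. **Complete five daily tamoxifen doses two weeks before injury.** The driver is reliably confined to fibers only when satellite cells are dormant. The interval is a safety margin, with no established optimum.
2. **Do not top up during recovery.** This matters most. Although extra doses seem to protect the knockout, repair cells turn on HSA as they mature and may recombine, probably before fusing. Their lost cytokine would be wrongly credited to preexisting fibers.
3. **Validate excision in the uninjured leg.** Damaged tissue contains immune cells and progenitors with working alleles.
4. **Map returning transcript by in situ hybridization.** Fusion supplies fibers with intact copies. If their signal recovers substantially, unchanged cytokine levels cannot exclude them as a source.
5. **Look for excision in sorted myogenic cells on days 3–7, retaining differentiating cells.** The case for progenitor deletion is indirect, and experience elsewhere is mixed. If you detect tamoxifen-dependent excision, wait longer before injuring the next cohort.
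6. **Analyze any continuously dosed animals separately.** They test the combined contribution of fibers and differentiating progenitors.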